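**A Fab look-alike with no light chain**

When you make recombinant Fab by co-expressing separate chains, some of the product can be heavy chain paired with itself. In transient CHO culture, certain humanized heavy chains are secreted as stable, disulfide-linked homodimers, even with light chain co-transfected.

The Fd (VH-CH1) homodimer binds CH1 resin, weighs about 50 kDa, reduces to 25 kDa chains and melts within the Fab range. CH1 capture, SEC-MALS, expected band sizes and a plausible melting temperature therefore cannot establish that Fab predominates. Relying on them can pass a mixture as pure Fab.

**Why heavy chains self-pair**

The dimers form because these chains meet through a Fab-like interface, promoted by particular CDR2 and CDR3 residues. The chaperone BiP normally retains unpaired CH1. One possible explanation for secretion is that a second heavy chain stands in for light chain and releases BiP. Leakage from transient overexpression may also contribute, though it is unlikely to be the whole explanation.

**Identifying and reducing the dimer**

Run non-reduced intact LC-MS and compare the result with the calculated Fd–light and Fd–Fd masses. An Fd–Fd peak shows homodimer, though not its exact share. Fd–light alone supports Fab, within the detection limit.

If a Fab contains dimer, first try a fivefold molar excess of light-chain DNA. In full-length IgG with a few percent dimer, this transfection mix can make it undetectable, at some cost in yield. It may not clear higher levels or suit a production process. If the sequence can change, a single interface substitution in heavy-chain CDR2 or CDR3 cuts dimer in IgG roughly sevenfold or more, but leaves some and can weaken binding up to about fourfold. Don't assume that either remedy carries over to Fab: repeat the intact mass afterward.

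**Which preparations are at risk**

The behavior depends on sequence, and most antibodies give no appreciable dimer. Susceptible IgGs can contain from a few percent to nearly half, and the same sequences give mixtures as Fabs, not necessarily in those proportions. Full-length heavy-chain dimers can also form in a stable Drosophila line. Check first in stable CHO lines, other hosts and non-humanized sequences.

**When routine checks suffice**

For full-length IgG, ordinary non-reduced capillary SDS reveals the homodimer, at about 100 kDa against 150 kDa, though IgG that has lost both light chains runs there too. Routine checks also suffice for Fab cleaved from IgG verified free of homodimer, because its chains were already paired.

For co-expressed Fab, confirm pairing by intact mass before calling it pure. Until then, report it as consistent with Fab, Fd homodimer or a mixture.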